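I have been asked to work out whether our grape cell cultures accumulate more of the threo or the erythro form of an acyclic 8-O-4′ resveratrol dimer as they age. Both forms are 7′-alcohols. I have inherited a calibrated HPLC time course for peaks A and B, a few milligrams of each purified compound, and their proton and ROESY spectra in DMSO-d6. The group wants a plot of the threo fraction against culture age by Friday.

The fraction is simply threo divided by the sum of both forms, but swapping the names would turn a rising curve into a falling one. My real job is to identify the peaks.

The spectra I have cannot do that. I would normally look for H-7′/H-8′ couplings of 7–9 Hz for threo and 3–4 Hz for erythro, but these dimers both give roughly 6 Hz in DMSO, probably through conformational averaging. Erythro could easily pass for threo, and ROESY will not settle it.

First, I will acquire carbon spectra of A and B in DMSO-d6 at matching temperature and concentration, resolving a few tenths of a ppm.

Second, I will find C-7′ and C-8′ through HSQC and HMBC. I expect them near 76 and 84 ppm respectively, although that order reverses in ethers.

Third, I will pencil in threo for the compound in which both signals lie about 0.5–1 ppm higher. This is a fair comparison because A and B share their C-7′ substituent. Any published values I consult must come from the same solvent, since erythro in acetone can lie downfield of threo in DMSO.

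Fourth, I will take both compounds into acetone-d6 and measure the H-8′ doublet, avoiding the extra hydroxyl splitting on H-7′. Threo should be near 7 Hz, with erythro about 1 Hz lower.

Fifth, I will check that the higher shifts and the larger acetone coupling point to the same compound. If they conflict, or only one sample proves usable, I will plot the fraction of A and mark its identity as tentative.

If they agree, I can draw the requested curve. Its caption will say that the configurations are relative and rest on NMR precedent without crystallographic proof.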